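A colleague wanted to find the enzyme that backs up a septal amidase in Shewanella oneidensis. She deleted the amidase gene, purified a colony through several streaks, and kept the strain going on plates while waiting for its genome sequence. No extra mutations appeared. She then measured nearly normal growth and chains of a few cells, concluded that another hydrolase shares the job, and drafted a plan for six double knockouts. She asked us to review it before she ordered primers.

The plan rests on the single deletion being mild, and that has not been established. Within about five passages, an amidase mutant can recover much of its growth and lose its longest chains without any suppressor turning up in sequencing. A newly made double mutant could then look worse than her old single mutant merely because the two have different histories. This behavior is known only qualitatively, from another species, so she should test for it directly.

She should remake the single deletion and freeze several independent colonies at once, keeping the small and sticky ones. After recording their growth on plates and their chain lengths, she should carry them and the parent through as many passages as her original strain had, with five as the minimum and construction streaks counted. Early and late stocks should then be examined together after minimal regrowth, and both sequenced. Complementation will tie the defect to the gene.

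If fresh isolates are equally mild, the search for a backup is reasonable. If they are severely affected, she should report both states and redesign the search, because nothing adequately replaces the amidase at first.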